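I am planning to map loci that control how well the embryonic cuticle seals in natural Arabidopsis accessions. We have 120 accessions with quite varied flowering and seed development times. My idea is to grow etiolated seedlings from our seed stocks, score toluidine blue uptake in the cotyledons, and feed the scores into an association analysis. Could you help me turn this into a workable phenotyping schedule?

Make embryo staining your primary phenotype. Seedlings may reveal variation that is detectable only after germination. That happens in at least one Arabidopsis cutin-biosynthesis mutant, whose etiolated cotyledons leak although its fully expanded, immature embryos stain close to wild type. You cannot assume either agreement or disagreement among accessions, so begin with a varied subset and measure both stages.

1. Tag flowers at anthesis. Find the age at which your reference wild type has fully expanded but immature embryos that exclude dye.
2. Find the equivalent stage in each accession by dissection. Take most care here, because wild-type uptake drops appreciably at mid torpedo and continues to decline. With one harvest age for the whole panel, you could end up mapping developmental speed.
3. In every session, dissect the reference and the leaky mutant ale1-4 alongside the accessions. Confirm matching stages and reject torn or bruised embryos.
4. Begin with 0.05% (w/v) toluidine blue plus 0.4% (v/v) Tween-20. Lower the embryos into it in baskets for one minute, then pass them through five large tap-water rinses.
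5. Accept a session only when the reference excludes dye and ale1-4 takes it up. If either fails, sort out the stage, handling or solution. Then score approximately 30 embryos per accession.
6. For the seedling comparison, expose plated, stratified seeds to six hours of light followed by four days of darkness. Cover them with the same stain for one minute, rinse gently and score the cotyledons.
7. Where only seedlings leak, give fresh embryos a longer exposure beside the reference, since the short one could hide a small difference. If none appears, record leakage as seen only after germination, without labelling the embryo normal.

Seedlings can serve for routine scoring in lines where you have shown that both stages leak. For the association analysis, schedule staggered harvests and map the stage-matched embryo scores.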